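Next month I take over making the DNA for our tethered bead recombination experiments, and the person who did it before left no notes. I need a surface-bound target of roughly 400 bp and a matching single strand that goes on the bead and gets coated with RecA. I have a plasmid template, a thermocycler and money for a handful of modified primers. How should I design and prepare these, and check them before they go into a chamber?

Make both from the same 400 bp region, using lambda exonuclease to produce single strands. The surface-anchored strand must be complementary to the bead's strand, or successful exchange releases the bead. Leave 35 to 40 nucleotides of it unpaired at each end, since short blunt targets tend to exchange poorly in force-free bead assays and tails probably ease invasion.

1. Choose a region near 50% GC without repeats or strong hairpins. Order the forward primer with 5′ biotin on a TEG spacer and with 5′ phosphate, and the reverse with 5′ digoxigenin and with 5′ phosphate. Add a nested pair 35 to 40 bases inward, plain forward and phosphate reverse. Get the modified ones HPLC purified.
2. Run four PCRs with a proofreading polymerase and about 1 ng plasmid per 50 µl. Phosphate forward with digoxigenin reverse gives the anchor precursor, biotin forward with phosphate reverse the invading precursor, and the nested pair the outgoing precursor. Pool about eight tubes of each. Biotin forward with digoxigenin reverse gives a tethering control.
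3. Confirm single bands on 2% agarose and column purify, since leftover labelled primers compete for binding sites. Gel purify if there are extra bands, using blue light, and sequence the anchor precursor.
4. Digest each precursor with about 5 units of lambda exonuclease per µg for 30 minutes at 37 °C, trying a short time course first. Heat inactivate at 75 °C for ten minutes and gel purify with a kit suitable for ssDNA.
5. Run each product beside its duplex and stain with SYBR Gold, as ethidium shows ssDNA poorly. The duplex band should be gone, and streptavidin should shift the invading strand. If digestion stalls, suspect incomplete phosphorylation.
6. Anneal the anchor and outgoing strands and gel purify this target, since bare anchors can capture beads without exchange.
7. Heat and slowly cool some target with excess invading strand, then put it in a test chamber with streptavidin beads. Tethers confirm both labels and the strand choice. Also check exchange on a gel, with and without RecA.

If you are studying initiation within intact duplex, tails may bypass it. Use the undigested anchor precursor at pH 6.5 instead, and expect fewer completions.

At this length, 1 ng/µl is about 3.8 nM duplex or 7.6 nM single strand. Freeze aliquots in TE, and couple beads fresh at a few strands per bead or fewer, washing away free DNA. If exonuclease yields stay poor, asymmetric PCR with excess primer for the wanted strand, followed by gel purification, is a cheap alternative.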